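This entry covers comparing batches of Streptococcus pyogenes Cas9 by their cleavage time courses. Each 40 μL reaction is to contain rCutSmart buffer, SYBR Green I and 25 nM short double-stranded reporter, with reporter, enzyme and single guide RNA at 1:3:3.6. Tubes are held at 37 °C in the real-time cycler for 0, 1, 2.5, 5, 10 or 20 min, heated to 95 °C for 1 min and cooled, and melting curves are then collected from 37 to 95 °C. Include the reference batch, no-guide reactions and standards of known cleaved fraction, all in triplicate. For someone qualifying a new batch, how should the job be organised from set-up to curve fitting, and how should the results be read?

Your timing depends on heating stopping the reaction. Cas9 from this organism unfolds far below 95 °C, and substantial refolding and guide reloading after a minute there is unlikely. Cutting during the initial ramp adds a small offset, mainly affecting the earliest points, so keep handling identical.

The guide does survive and can pair with target-strand fragments during cooling, changing the melt shape. Put guide and heat-inactivated Cas9 into your cleaved-fraction standards and cycle them identically, so the calibration includes this.

Excess enzyme could also hide a partly inactive batch. Cas9 is effectively single-turnover here, so roughly one-third activity could still cut all the reporter. Compare rates as well as plateaus, and titrate below 1:1 if you need the active fraction.

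The procedure is suitable for comparing batches. Preassemble each with the same guide preparation for final concentrations of 75 nM Cas9 and 90 nM guide, then add reporter cold. Run each duration separately with both batches side by side, heating the zero tubes immediately. Convert the intact and product peaks in the negative-derivative melts to cleaved fraction using your standards, and fit f(t) = f₀ + A(1 − exp(−kt)). No-guide reactions should remain intact. Accept the batch if its rate and plateau fall within preset limits based on reference variability. A lower rate indicates slower cleavage, while a lower plateau suggests insufficient active complex. If cutting is nearly complete by one minute, slow both reactions before comparing rates.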